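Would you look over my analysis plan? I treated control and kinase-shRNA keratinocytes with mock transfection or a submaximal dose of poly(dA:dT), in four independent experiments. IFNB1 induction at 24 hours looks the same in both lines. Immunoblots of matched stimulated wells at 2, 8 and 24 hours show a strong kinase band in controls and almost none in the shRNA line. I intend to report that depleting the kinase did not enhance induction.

Go ahead and estimate the shRNA-by-stimulus interaction with its confidence interval, because that determines how firm your negative result is. Calculate ΔCq as IFNB1 Cq minus reference Cq, and fit line, treatment and their interaction, with experiment as a block. Define the interaction as the stimulated-minus-mock difference in knockdown cells minus that difference in controls. The ratio of fold inductions is then 2^−interaction.

A null knockdown result can mislead when stimulation restores the target and depletion was checked only at rest. Your blots come from stimulated cells and show depletion through harvest, so that explanation does not apply, and you need no further validation on its account.

Plot all four groups relative to mock controls, with the blots alongside. If the interval excludes an increase large enough to matter, report that kinase depletion did not appreciably enhance IFNB1 induction at this dose and time. If it is wide, say that the estimate is imprecise. Your submaximal dose makes saturation unlikely, while redundancy, bypass and a true lack of involvement all remain possible.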